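Air bubbles swell when a calcium-thickened pea protein paste is set by heat. The gel then squashes easily, probably because of the holes, and its protein network is wrongly judged weak.

Likewise, one wheat leaf can read wetter from below than from above, probably because tissue structure affects the infrared light used to estimate water. In both cases, architecture leaks into a measurement of something else.

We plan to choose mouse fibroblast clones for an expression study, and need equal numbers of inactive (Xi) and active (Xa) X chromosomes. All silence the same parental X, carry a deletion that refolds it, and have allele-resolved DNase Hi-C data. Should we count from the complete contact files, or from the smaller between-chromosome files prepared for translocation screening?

We would be comparing differently built objects on a score that can respond to build, which invites a false difference.

| Score | Intended property | Probable intruder |
|---|---|---|
| Hardness | Network strength | Voids |
| Reflectance index | Water | Leaf structure |
| Hi-C count | Copy number | Folding |

Here the error is known to run upward: pairs within a chromosome overcount the Xi, so good clones could be rejected. Dividing by the parental line is unreliable, because edited clones can be inflated more.

Use the between-chromosome files. Keep deduplicated pairs with mapping quality of at least 30 at both ends, and drop those joining the two Xs. Assign each end by its own variants, then divide Xi/Xa by the matching allelic ratio of the pooled, balanced autosomes.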